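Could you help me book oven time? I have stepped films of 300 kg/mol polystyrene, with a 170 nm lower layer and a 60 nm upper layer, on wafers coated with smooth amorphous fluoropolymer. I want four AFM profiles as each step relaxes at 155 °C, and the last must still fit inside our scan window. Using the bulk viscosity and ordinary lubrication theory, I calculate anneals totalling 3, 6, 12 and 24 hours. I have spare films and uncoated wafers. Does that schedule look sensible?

Your steps will probably spread about six times sooner than calculated, because that theory pins the melt at the wall.

1. Allow for a slip length of b ≈ 340 nm. Although gentle flow gives far less slip than dewetting, polystyrene beyond about 100 kg/mol settles at 300–350 nm on this coating. That length is roughly twice the monomer size (0.3 nm) multiplied by the entanglement length (517 monomers in this model). A 30 nm allowance belongs to chains near 10 kg/mol.
2. Rescale the bookings. Your base plus half the step is h₀ = 200 nm, so the speed-up is 1 + 3b/h₀ ≈ 6. Image after totals of 0.5, 1, 2 and 4 hours.
3. Put a matching film on bare silicon in the same oven, allowing it longer if needed. Its no-slip fit supplies v, the ratio of surface tension to viscosity.
4. Holding v and the thicknesses fixed, obtain your actual b by numerically solving ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].
5. Confirm that the four profiles overlap against x/t^(1/4). Failure after the initial transient may call for a strong-slip model.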